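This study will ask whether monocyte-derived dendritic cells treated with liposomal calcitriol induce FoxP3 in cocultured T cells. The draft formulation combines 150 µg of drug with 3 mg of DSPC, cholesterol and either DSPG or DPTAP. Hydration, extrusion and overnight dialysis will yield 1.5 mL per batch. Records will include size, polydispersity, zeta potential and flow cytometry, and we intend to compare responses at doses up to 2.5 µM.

We will first amend the formulation to use unsaturated DOPC, since we do not require rigid membranes. Expected retention is about 60%, against about 2% for cholesterol-containing DSPC, regardless of charge. Physical measurements will not count as evidence of loading, because they differ little between these formulations.

Feasibility will be judged from stock µM = 2.4 × input µg × retention / final mL. This predicts about 145 µM for DOPC and 5 µM for DSPC. Our top dose would thus take under 2% of the culture volume with DOPC, but about half with DSPC.

As these expectations come from a small evidence base, every batch will undergo reversed-phase chromatography for calcitriol and lipid. Percent loading will be 100 × drug concentration after dialysis / concentration before extrusion, adjusted for volume change. Lipid recovery will distinguish vesicle loss from poor incorporation.

FoxP3 responses will be analyzed against measured dose. Comparators will be free calcitriol and empty liposomes matched to each batch's lipid dose. Stored batches will be reassayed before use.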